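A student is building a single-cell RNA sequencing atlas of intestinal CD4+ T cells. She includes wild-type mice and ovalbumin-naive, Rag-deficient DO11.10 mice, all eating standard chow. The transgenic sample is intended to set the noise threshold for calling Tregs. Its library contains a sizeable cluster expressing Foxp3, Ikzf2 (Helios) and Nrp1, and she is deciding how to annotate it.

Keep the cluster, and validate it before treating this sample as a negative reference.

Question 1. Why might the cluster be real?

Answer. This strain can have proportionally more intestinal Tregs than wild type, while lacking them in the thymus and having hardly any in the spleen. Food or microbial antigens probably cross-react with the receptor where TGF-β and retinoic acid encourage conversion. A threshold based on this sample could erase true Tregs throughout the atlas.

Question 2. Do Ikzf2 and Nrp1 justify the label "thymic"?

Answer. They do not. These gut cells can match wild-type Tregs for both proteins, and even for Treg-specific DNA demethylation. She must examine the thymus itself.

Question 3. What would validate the population?

Answer. She should stain untreated mice for Foxp3 and the transgenic receptor in thymus, spleen and each gut compartment, comparing chow with purified casein diet. Receptor-positive Tregs that are absent from thymus and fewer on purified diet support this explanation. That local check matters because the evidence is narrow and facilities disagree.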